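When you follow a tagged splicing factor to laser-induced DNA damage, an untreated stable line can hide its capacity for recruitment. In U2OS cells, stably expressed SNRPA1-GFP forms little or no stripe, yet it is recruited after transcription or splicing inhibition, or when transiently expressed. GFP alone is not recruited. Relying on the untreated line would lead you to dismiss a protein that can accumulate, and expecting transcription inhibition to weaken its stripe gets the direction wrong.

One possible explanation is a limited free pool. If most SNRPA1 is busy splicing, inhibitors could release it and higher expression could supply a surplus. Alternatively, drugs and transfection stress could create more binding sites at the damage. Either way, a stripe revealed like this does not establish that the endogenous protein normally accumulates.

To detect SNRPA1-GFP recruitment in stable U2OS cells, pretreat for at least one hour with 50 μM DRB to inhibit transcription or 100 nM spliceostatin A to inhibit splicing. Stay close to an hour, because prolonged DRB lowers RAD51 and two days of spliceostatin A induces the damage marker γH2AX. For a detectable stripe without drugs, express the protein transiently at roughly two to four times the stable level.

Untreated cells are enough when a protein already responds clearly. In fixed U2OS cells, antibody staining shows RAD51 and BRCA1 stripes without inhibitors. SF3A3-GFP, a U2 spliceosome component like SNRPA1, leaves laser tracks, and the inhibitors only strengthen its exclusion. Test each subunit separately.

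Hidden recruitment is not established for other proteins or cell types, so follow up a flat trace there with the same short pretreatments. If nothing appears, confirm damage with γH2AX and try transient expression before reporting no detectable recruitment.

Record each nucleus's starting brightness and image immediately after damage. From background-subtracted intensities, calculate R(t) = [track(t)/track(before)] / [nucleus(t)/nucleus(before)]. Values above one indicate recruitment and values below one indicate exclusion, provided the change exceeds the noise in undamaged regions. Report a stripe seen only with drugs as inhibitor-dependent.

Before concluding that a splicing factor is not recruited in your stable line, compare vehicle, DRB and spliceostatin A side by side, using identical laser settings and a GFP-only control.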